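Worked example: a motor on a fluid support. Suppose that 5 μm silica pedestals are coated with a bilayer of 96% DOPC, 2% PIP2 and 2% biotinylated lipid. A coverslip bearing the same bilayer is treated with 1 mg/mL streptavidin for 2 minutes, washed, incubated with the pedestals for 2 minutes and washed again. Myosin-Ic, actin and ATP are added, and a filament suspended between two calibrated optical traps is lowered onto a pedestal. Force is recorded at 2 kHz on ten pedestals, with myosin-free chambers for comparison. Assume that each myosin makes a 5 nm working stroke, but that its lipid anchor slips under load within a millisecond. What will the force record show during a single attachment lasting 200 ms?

Your stroke can load the traps only while the anchor holds. With an assumed combined stiffness of 0.05 pN/nm, 5 nm gives at most about 0.25 pN. That is below the thermal noise of roughly 0.5 pN, and it decays within about two samples.

Streptavidin could do more than tether the pedestals, since it might crosslink their lipids and hinder slipping. However, you wash it out before adding them, so it should collect mainly at the contact underneath, leaving the top fluid and its PIP2 available.

Those tethers also sit in fluid bilayers, so a pedestal could wander. But its motion reaches actin only through the slipping anchor. With a rough anchor drag of 0.000004 pN·s/nm, even drift of 1 μm/s transmits only 0.004 pN. It would need to be tens of times faster to rival the stroke, which is implausible for a tethered bead this large.

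You should therefore see essentially baseline noise throughout the 200 ms, with no sustained force step, little change in variance and no clear detachment signal. The initial blip will be too small and brief to identify, so the trace will resemble your myosin-free records. To detect attachments, step or oscillate the traps and look for added drag.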